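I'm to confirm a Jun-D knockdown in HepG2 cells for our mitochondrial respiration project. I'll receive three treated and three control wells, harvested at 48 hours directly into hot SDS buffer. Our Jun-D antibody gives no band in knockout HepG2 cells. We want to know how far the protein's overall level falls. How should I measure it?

Cross-reaction with c-Jun is the obvious worry, but the blank knockout lane disposes of that.

Am I also treating a signal as exclusive to one source, when others could contribute? That misleads fly geneticists, whose fluorescent label for mutant cells can light up nonmutant brain lineages too. Jun-D and c-Jun inhabit HepG2 mitochondria as well as nuclei, so they make clean mitochondrial fractions look contaminated, and histone H3 must judge those.

But that error requires inferring a compartment from the band. These cells are dissolved whole, and I want all their Jun-D, wherever it sits. I'll run an ordinary western with equal loading, keep exposures in the linear range, normalize to total protein, and report treated levels relative to controls.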